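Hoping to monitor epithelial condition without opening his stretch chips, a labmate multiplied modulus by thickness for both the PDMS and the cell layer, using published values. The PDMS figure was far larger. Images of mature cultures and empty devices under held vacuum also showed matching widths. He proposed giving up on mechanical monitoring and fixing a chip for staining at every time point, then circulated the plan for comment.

His calculation explains how far the chip stretches, but it leaves out how quickly the chip returns. Recovery time is approximately total damping divided by total stiffness. A mature cell layer may contribute heavily to the first while barely touching the second, slowing recoil by tens of percent.

Before sacrificing cultures, he should verify that strain scales with pressure, hold about 10% stretch and release it suddenly. Five seconds or more of video, at a minimum of ten frames per second, suits a recovery time near one second. Fitting ε(t) = ε_rest + A·exp(−t/τ_c), with any initial jump excluded, gives the retardation time τ_c.

He can repeat this throughout the experiment, then trypsinize, confirm removal and record the same chip with the pneumatics untouched. The excess over that bare value is his integrity signal, and it should shrink as junctions fail. It does not provide a tissue modulus.

Not every lab sees this effect. He should check that the excess outweighs variation among releases and chips, and keep some junction staining to validate it.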